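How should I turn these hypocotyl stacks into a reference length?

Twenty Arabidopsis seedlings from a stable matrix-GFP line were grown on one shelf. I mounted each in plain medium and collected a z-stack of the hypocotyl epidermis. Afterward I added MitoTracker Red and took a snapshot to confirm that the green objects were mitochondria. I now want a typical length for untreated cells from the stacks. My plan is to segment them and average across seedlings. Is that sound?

Best answer: Segmenting and averaging is the standard approach, and its flaw is that averaging preserves any bias shared by all the samples. This becomes a problem when mitochondria are measured after exposure to MitoTracker Red, which can make them appear larger and more elongated. Even the GFP channel can be affected in stained cells, because any real shape change shows up with either label.

You collected your stacks before adding the dye. It cannot have influenced images already saved, so these are measurements of unstained reporter plants and your plan is sound.

1. Load the original stacks and verify the pixel size and slice spacing. The later snapshots have served their purpose of identifying the organelles.

2. Select epidermal cells from a comparable part of each hypocotyl. Choose them by position and image quality, without regard to mitochondrial shape.

3. Apply the same background subtraction and segmentation rule to every stack. Look over the masks, and use fixed criteria to exclude objects that are cut off by the border, smeared by movement or merged with neighbors.

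4. Measure length by one definition throughout. The longest axis suits rounded objects and straight rods, while a centerline is better if many are curved.

5. Find the median for each seedling. Mitochondria within a plant are not independent replicates, so your sample size is twenty.

6. Average the twenty medians and calculate their standard deviation, s. If they are roughly symmetric, the 95% confidence interval is the mean ± 2.09 × s / √20.

7. Report that value with the reporter line, seedling age, cell layer and light history, and state the order of imaging and staining.

These lengths need no dye correction or extra staining control. Describe them as the baseline measured with matrix GFP, since a protein marker can have effects of its own.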